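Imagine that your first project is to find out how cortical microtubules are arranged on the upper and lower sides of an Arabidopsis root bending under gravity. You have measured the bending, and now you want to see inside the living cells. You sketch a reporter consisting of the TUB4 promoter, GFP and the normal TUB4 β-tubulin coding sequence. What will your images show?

Root images from wild-type GFP-TUB4 plants show mostly cytosolic fluorescence, even though their shoots display clear microtubules. The limitation is incorporation, so hunting through more transformants is unlikely to pay, and overexpression from 35S makes seedlings sick. Keep your sketch, but swap threonine 166 of the tubulin for alanine. Losing that candidate phosphorylation site lets the fusion label root microtubules strongly. Then pick your lines by examining the root itself. No growth defects have been reported, though the evidence is qualitative, so check that your plants elongate and bend as untransformed ones do.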